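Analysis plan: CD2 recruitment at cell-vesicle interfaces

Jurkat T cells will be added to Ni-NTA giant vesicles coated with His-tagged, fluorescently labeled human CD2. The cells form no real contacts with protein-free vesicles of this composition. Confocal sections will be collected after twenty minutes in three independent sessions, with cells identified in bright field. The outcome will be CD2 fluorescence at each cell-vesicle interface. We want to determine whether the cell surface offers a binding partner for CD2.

The customary analysis treats enrichment at an interface as binding to a partner, which can mislead when the coating protein gathers at contacts unaided. That happens with class I peptide-MHC and PD-L1 on Ni-NTA vesicles. Those proteins join neighboring vesicles without a receptor, so their contacts must be sorted by type and compared with a control partner.

The coating here is CD2, which does not accumulate between such vesicles when it is alone. The cells also do not attach to the bare membrane. Neither self-binding nor adhesion to the lipid therefore offers a competing account of a CD2-rich interface, and the customary analysis applies.

For each vesicle touching a cell, we will subtract background and divide CD2 intensity at the interface by that on the same vesicle's free membrane. Only the vesicle contributes labeled protein, so a ratio of 1 means no recruitment. We will exclude saturated images and summarize the ratios by session. Enrichment consistently above 1 will be reported as CD2 binding to a partner on the Jurkat cells.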